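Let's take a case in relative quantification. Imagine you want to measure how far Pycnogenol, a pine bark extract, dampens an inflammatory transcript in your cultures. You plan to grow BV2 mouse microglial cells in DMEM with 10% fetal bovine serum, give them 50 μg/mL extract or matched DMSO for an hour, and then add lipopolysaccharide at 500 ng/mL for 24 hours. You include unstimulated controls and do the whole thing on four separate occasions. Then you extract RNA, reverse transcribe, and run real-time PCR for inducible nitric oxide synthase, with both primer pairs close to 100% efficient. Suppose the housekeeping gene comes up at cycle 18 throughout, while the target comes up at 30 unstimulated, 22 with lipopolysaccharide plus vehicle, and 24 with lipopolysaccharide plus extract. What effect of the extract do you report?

The obvious reading is that the extract cuts the transcript to a quarter of its stimulated level. Subtracting the housekeeping value, we get ΔCt values of 12 for unstimulated cells, 4 for lipopolysaccharide plus vehicle, and 6 for lipopolysaccharide plus extract. Since each cycle represents a doubling, lipopolysaccharide induces the transcript 256-fold with vehicle and 64-fold with extract. Comparing those two directly gives a ΔΔCt of 2 and a relative expression of 0.25.

We might wonder whether using an immortalised line undoes this, since BV2 cells do not match primary microglia in every response. That would matter if we were claiming the same effect in primary cells or in the brain. Our question, however, is how far the extract dampens the transcript in these cultures. Both treatment groups are the same cells, with the same serum, solvent and stimulus, so the choice of line cannot create the two-cycle gap between them. The strong induction also shows that they have the response we set out to measure.

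The straightforward reading holds. We report that 50 μg/mL Pycnogenol lowered inducible nitric oxide synthase mRNA in lipopolysaccharide-stimulated BV2 cells fourfold, or by 75%, relative to vehicle at 24 hours, leaving it 64-fold above the unstimulated level. We attach a confidence interval calculated from the four experiments' ΔΔCt values and then converted to fold change.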